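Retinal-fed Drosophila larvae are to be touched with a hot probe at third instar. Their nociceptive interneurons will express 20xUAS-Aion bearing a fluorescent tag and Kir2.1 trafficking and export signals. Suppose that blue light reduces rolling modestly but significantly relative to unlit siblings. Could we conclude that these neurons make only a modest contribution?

Both groups carry a heavy dose of the tool. Whatever a tool does merely by being present is shared by such groups, and vanishes when one is subtracted from the other.

At this dose, trafficking-enhanced Aion can impair behavior before activation, possibly by leaking or by overloading the cell. The unlit siblings may already roll poorly, so the drop could understate the neurons' role. The conclusion does not follow.

First compare unlit, retinal-fed experimental larvae with driver-only and effector-only controls. If they roll less, rule out stray light, apply 595 nm closing light and retest. A lasting deficit calls for lower expression. Although KCR1 is best started in its validated 20xUAS lines, Aion with these signals should start at 5xUAS, which suffices for inhibition. Measure the drop again once the baseline matches the controls.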